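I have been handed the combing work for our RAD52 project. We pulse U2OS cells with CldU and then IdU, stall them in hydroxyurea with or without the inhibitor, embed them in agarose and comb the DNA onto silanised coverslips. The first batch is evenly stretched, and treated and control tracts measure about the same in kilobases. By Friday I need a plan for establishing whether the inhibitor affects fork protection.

Ordinarily I would just compare more tracts, but an arm stripped of one nascent strand can still stain at full length, however evenly I stretch it. I need to remove the survivor. Before embedding, I will permeabilise the cells and give half of them S1 nuclease at 20 U/mL for 30 minutes at 37°C, and half buffer. If inhibitor tracts fall below matched vehicle tracts only after digestion, and mirin during the stall prevents this, I will suspect MRE11-dependent degradation. The supporting evidence is thin and comes from spreads, so I will pilot this first.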